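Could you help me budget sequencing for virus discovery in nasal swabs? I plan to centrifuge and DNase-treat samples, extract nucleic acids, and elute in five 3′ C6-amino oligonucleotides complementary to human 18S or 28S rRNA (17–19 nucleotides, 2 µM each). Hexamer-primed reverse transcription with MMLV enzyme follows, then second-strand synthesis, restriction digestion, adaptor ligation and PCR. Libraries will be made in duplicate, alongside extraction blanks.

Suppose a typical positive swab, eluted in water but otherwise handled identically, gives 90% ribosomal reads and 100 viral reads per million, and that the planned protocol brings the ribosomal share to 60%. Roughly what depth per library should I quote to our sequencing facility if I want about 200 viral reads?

The simple calculation follows the non-ribosomal share of the library, which rises from 10% to 40%. If the blockers leave other templates alone, viral reads rise by the same factor of four, from 100 to about 400 per million. You would then need about 500,000 reads to collect 200 viral ones.

That gain could shrink if the blockers also annealed to viral RNA and stalled its reverse transcription. To matter, though, they would have to bind stably across a good part of the viral sequence that yields your fragments. A given 18-mer matches by chance about once in 70 billion positions, so the odds of any of five such oligonucleotides perfectly matching even a 30 kb genome are roughly a few in a million. Short partial matches will occur at MMLV reaction temperatures, but they bind much more weakly, and an occasional stall would affect only a local stretch because hexamers prime throughout the genome. The 3′ amino group also prevents the blockers from acting as primers. Off-target binding is therefore too slight to alter your budget.

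The fourfold enrichment holds, so quote **about 500,000 usable reads per library**. That gives roughly 200 viral reads in each library from a typical positive swab, and comes to one million reads per swab for the duplicates, plus the reads for your extraction blanks.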